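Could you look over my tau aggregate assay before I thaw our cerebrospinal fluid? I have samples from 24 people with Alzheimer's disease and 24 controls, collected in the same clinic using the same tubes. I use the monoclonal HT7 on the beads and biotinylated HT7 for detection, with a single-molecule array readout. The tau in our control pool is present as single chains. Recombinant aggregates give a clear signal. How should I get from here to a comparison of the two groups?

Counts in this assay arise when something held by one HT7 molecule has a spare epitope for a second. A lone tau chain has one site, which capture occupies, whereas an aggregate has several.

That logic fails for proteins such as p53, whose normal dimers and tetramers also have spare sites and can make controls read high. Those need testing with a detector against an epitope exposed by unfolding. Your normal tau is monomeric, so go ahead with HT7 on both sides.

1. Run buffer, freshly prepared tau monomer and recombinant aggregates. Monomer at the concentration found in your samples should sit near the blank.

2. Establish the conditions on pooled fluid. Try a 30-minute capture at 30°C, followed by 0.3 µg/mL detector and 150 pM streptavidin-β-galactosidase for ten minutes each, washing after every step. These are starting values, so adjust the concentrations and sample dilution for signal-to-blank ratio and dynamic range.

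3. Prepare a calibrator by attaching PEG-spaced HT7 epitope peptide to 15 nm carboxylated silica particles with EDC and sulfo-NHS. Recombinant aggregates vary too much to be standards, although they remain useful positive controls.

4. Fit a four-parameter logistic curve with 1/y² weighting. Convert the blank mean plus 2.5 standard deviations into a detection limit, and express results as particle equivalents.

5. Measure all 48 samples in duplicate, mixing cases and controls on each plate. Compare the groups with a rank-based test and report the area under the ROC curve with its confidence interval.

6. Repeat the comparison after dividing by total protein, and retest extreme samples with a blocker of anti-mouse antibodies.

7. Examine a few samples by HT7 pull-down and super-resolution imaging to confirm that clusters are present.

You can then interpret a higher signal as more multimeric tau. Any diagnostic threshold would still need testing in an independent cohort.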